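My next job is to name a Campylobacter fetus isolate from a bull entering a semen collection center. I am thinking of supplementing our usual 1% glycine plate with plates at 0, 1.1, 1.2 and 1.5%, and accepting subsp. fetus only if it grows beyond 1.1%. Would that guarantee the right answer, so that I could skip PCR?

No, it would not. The single plate can pass venerealis off as fetus, because venerealis, including intermedius, can grow at 1%, though how often is poorly documented. Your rule is the first one to try, but it is not a demonstrated improvement, and fetus and intermedius can still be mistaken for each other.

For a provisional answer, run the series on your own agar beside genotyped strains of both subspecies, especially intermedius, and use a cutoff only if they separate. For this bull, obtain genetic confirmation before signing the report.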